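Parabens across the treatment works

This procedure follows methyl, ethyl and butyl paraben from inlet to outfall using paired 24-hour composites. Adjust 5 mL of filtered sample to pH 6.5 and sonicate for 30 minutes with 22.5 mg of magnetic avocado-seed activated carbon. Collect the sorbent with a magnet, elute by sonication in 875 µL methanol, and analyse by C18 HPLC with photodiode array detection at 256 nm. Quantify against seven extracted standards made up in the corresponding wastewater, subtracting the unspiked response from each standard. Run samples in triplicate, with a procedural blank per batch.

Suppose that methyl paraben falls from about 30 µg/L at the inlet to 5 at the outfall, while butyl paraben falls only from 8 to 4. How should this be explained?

We have about 83% removal for methyl paraben and 50% for butyl. If sorption to sludge controlled removal, we would expect the reverse order, because butyl is considerably more hydrophobic. However, parabens are readily biodegraded, typically starting with ester hydrolysis to 4-hydroxybenzoic acid, and the short-chain esters tend to disappear faster in activated sludge.

Could extraction create the difference? Inlet organic matter competes for the carbon, and butyl may be harder to elute. To hide a true removal of 83%, its recovery would have to be about three times worse at the inlet, without correction. Our standards are extracted from each corresponding wastewater, so that difference is already in the calibration slopes.

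Filtration also discards particle-bound paraben, which could understate the incoming butyl load. For that to close the gap, about two-thirds would have to be on particles. With rough values of a few hundred litres per kilogram for sorption and 0.3 g/L solids, we get only around a tenth.

The stronger concern is a coeluting absorber at 256 nm, which neither spiking nor a procedural blank would reveal. We concentrate less than sixfold, so the peaks are small, and 4 µg/L is high for butyl paraben in treated effluent. Background could therefore shift the percentages. To erase the difference, though, it would have to supply roughly 3 of those 4 µg/L or more while largely sparing methyl, which elutes nearer the polar background. We should check the diode-array spectrum and quantification limit, using LC-MS/MS if that peak is doubtful.

Our likeliest explanation is therefore faster biodegradation of methyl paraben, with butyl's extra sorption too small to compensate for its slower breakdown. We should report roughly 83% and 50% removal of dissolved parent compound. The mechanism remains an inference, since separating degradation from sorption directly would require sludge measurements.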